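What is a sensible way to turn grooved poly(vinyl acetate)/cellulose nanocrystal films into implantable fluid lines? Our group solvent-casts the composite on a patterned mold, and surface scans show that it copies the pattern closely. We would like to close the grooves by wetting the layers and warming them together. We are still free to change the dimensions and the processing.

Most people would cast, peel and seal, but those faithful grooves lose half to three quarters of their depth during wet thermal bonding. Instead, heat-press the dried film while it is still on its mold, at 90 °C for an hour, and press the cover likewise. Cool, demold, soak and bond. The right pressure is unsettled, so increase it only until bonded cross-sections hold their shape.

Keep implanted channels near 50 µm wide, since softened roofs spanning 100 µm can collapse despite pressing. Verify that limit for your own geometry.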